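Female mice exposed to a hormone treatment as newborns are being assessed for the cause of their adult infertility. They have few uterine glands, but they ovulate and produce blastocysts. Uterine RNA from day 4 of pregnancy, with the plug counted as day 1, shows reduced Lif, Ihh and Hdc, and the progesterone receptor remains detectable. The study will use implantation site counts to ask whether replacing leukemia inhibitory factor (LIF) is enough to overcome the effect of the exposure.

Schedule LIF for the day on which exposed uteri most closely match receptive, unexposed uteri. Reduced Ihh and Hdc suggest that progesterone priming may be running behind. A routine day 4 injection could therefore fail even if the infertility is treatable.

To choose the day, profile Ihh, Hdc, Fst and the estrogen target Ltf on days 4 and 5, using unexposed day 4 females as the reference. This step is essential because delayed rescue has support from only one genetic model, and neonatal exposure may behave differently. Persistently low progesterone targets would argue against simply dosing later.

If expression normalizes on day 5, allocate exposed females to vehicle or 50 µg intraperitoneal LIF at 09:00 that morning. The primary outcome is the number of blue bands per female on day 6, confirmed by COX2 staining. The vehicle arm accounts for spontaneous late attachment. Add a day 4 LIF arm if supplies allow, to test the shift directly.

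Treat decidualization as a secondary outcome, comparing Bmp2, Wnt4 and vessel entry into the primary decidual zone between day 7 rescued females and day 6 controls. If it is defective, hold both groups in diapause by ovariectomy and daily progesterone, then reactivate with estradiol and LIF. Recovery would point to insufficient priming.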